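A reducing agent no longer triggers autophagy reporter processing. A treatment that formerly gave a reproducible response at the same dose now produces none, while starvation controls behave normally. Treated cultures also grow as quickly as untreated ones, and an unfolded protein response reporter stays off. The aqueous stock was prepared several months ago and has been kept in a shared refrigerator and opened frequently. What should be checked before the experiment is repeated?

Suspect the stock first, as it has probably oxidised. Assuming this is DTT or a similar thiol, months of refrigeration and repeated air exposure can inactivate it. Normal growth and a silent UPR reporter indicate that the cells are not being stressed, while the starvation response shows that the autophagy assay works.

1. Make a fresh stock. For DTT, dissolve 154 mg in water to a final 1 mL for 1 M. Use a new bottle if the powder is damp or clumped.

2. Compare old and fresh stocks with Ellman's reagent, if available. Dilute each to a nominal 25 micromolar DTT in pH 8 buffer containing excess reagent. Fully reduced DTT gives an absorbance of about 0.7 at 412 nm in a 1 cm cuvette. Smell is not a reliable test.

3. Run a small pilot with untreated, old stock and fresh stock cultures at your usual dose. Fresh reagent should activate the UPR within one to two hours, allowing extra time for a fluorescent reporter to mature, and slow growth.

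4. If fresh reagent also fails, check the dilution, culture density and medium pH, and confirm that it is added immediately before use. Tunicamycin, at about 2 micrograms per mL, independently tests the UPR response.

Store single-use aliquots at minus 20 °C, and consider replenishing DTT during long, aerated treatments.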